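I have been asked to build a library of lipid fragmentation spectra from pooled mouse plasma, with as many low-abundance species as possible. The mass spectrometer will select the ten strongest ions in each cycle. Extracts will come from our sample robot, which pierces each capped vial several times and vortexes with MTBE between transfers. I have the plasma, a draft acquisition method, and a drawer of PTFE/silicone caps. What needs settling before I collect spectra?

My library depends on which ions win those ten slots. Once punctures break the PTFE facing, MTBE will leach the silicone, and intense polysiloxanes will compete for scans. An exclusion list would not undo any ion suppression. I will therefore cap with unbacked PTFE discs and install a conical side-port needle, since a blunt one can core them. Lacking a reseal, the vials must stay chilled and move through quickly. I expect around a hundredfold less polysiloxane signal, which I will check in fully processed blanks. I cannot assume how many extra identifications that will bring.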